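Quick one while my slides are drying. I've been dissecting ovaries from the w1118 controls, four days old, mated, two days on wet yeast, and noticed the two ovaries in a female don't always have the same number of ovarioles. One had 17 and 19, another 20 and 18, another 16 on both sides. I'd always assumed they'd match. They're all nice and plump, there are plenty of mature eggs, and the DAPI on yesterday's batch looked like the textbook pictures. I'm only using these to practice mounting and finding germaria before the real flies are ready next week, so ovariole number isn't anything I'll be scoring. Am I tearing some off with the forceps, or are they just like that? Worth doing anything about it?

They're just like that. The two ovaries form their ovarioles independently during late larval and early pupal development, so a difference of one or two between sides is routine, and 16 to 20 per ovary is normal for melanogaster. Forceps damage usually shows up as ragged ends or loose strings of egg chambers in the dish. With plump ovaries, plenty of eggs and good DAPI, there's nothing to fix.

For next week, the useful thing to practice is teasing the anterior tips apart, so that the germaria lie flat and clear of one another. Remove the mature eggs before the coverslip goes on, too, as they prop it up and make the germaria harder to image.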